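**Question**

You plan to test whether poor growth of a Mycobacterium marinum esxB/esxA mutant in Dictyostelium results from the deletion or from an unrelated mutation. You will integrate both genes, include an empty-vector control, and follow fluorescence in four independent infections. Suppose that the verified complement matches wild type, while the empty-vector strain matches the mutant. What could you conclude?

**Model answer**

Restoration is being judged from a downstream outcome, and such outcomes can look normal on a sliver of normal activity. Severely impaired bacterial sensor kinases, for example, can still give a full reporter response. Similarly, an esxB/esxA complement can restore growth while its EsxA remains invisible on a blot, probably because little is required. This complement might well make far less than wild type.

That would mislead anyone equating growth with protein level. The question here, however, is only what caused the defect. Returning the two genes cures it, in a background that retains any unrelated mutation, and the vector alone does nothing. This holds whether the cure takes much protein or little.

Conclude, as usual, that losing esxB/esxA caused the growth defect. No measurement of EsxA is needed for that claim.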